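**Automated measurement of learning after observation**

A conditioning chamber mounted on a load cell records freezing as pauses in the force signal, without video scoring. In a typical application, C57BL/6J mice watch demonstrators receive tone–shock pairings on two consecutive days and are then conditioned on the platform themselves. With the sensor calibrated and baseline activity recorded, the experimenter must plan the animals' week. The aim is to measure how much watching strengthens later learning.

Keep observers with familiar cagemates before and between sessions. Separate them only for procedures, including about 15 minutes in a clean cage before their own conditioning. Although brief isolation is used to increase social motivation, starting it just 24 hours before observation weakens subsequent fear acquisition in this strain. A load cell will register that reduced freezing just as a camera would, so you could underestimate the benefit of watching. The evidence is limited and comes from young mice. To check it locally, cross housing with observation and test the interaction.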